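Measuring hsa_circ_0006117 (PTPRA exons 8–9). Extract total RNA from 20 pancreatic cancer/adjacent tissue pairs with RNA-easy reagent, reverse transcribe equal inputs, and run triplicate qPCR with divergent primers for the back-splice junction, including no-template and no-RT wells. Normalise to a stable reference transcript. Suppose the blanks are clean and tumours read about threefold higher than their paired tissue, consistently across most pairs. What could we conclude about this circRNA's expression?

Let's imagine that the threefold rise proves wrong and work backwards. Clean blanks exclude reagent contamination and amplification from DNA, but they cannot reveal a false product made from RNA. Could linear PTPRA be responsible? Divergent primers face away from each other on that transcript, so we would need mispriming or a template switch during reverse transcription that joins exon 9 back to exon 8.

To explain our result, such products would have to supply much of the signal and also be consistently commoner in tumours. Template switching is generally rare and favours short repeats, whereas this is an annotated circle joined at ordinary splice sites. Mispriming would usually give a different product size or melting peak. Both are unlikely to dominate. Reverse transcriptase can also travel around a circle repeatedly, but that should inflate both tissues similarly and largely cancel in our ratio.

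We might also suspect degradation, because adjacent pancreas is rich in RNase. Yet we normalise to a stable reference, and circles are not generally more fragile than linear transcripts, so a consistent threefold artefact in this direction is improbable.

We can therefore conclude that hsa_circ_0006117 is about threefold more abundant, relative to the reference, in these tumours than in their adjacent tissue. Sequencing the amplicon and showing RNase R resistance would be routine confirmation, and we would expect both to agree. This is a bulk tissue result, so it does not identify the cells responsible, separate increased circularisation from increased PTPRA transcription, or establish a role in cancer.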